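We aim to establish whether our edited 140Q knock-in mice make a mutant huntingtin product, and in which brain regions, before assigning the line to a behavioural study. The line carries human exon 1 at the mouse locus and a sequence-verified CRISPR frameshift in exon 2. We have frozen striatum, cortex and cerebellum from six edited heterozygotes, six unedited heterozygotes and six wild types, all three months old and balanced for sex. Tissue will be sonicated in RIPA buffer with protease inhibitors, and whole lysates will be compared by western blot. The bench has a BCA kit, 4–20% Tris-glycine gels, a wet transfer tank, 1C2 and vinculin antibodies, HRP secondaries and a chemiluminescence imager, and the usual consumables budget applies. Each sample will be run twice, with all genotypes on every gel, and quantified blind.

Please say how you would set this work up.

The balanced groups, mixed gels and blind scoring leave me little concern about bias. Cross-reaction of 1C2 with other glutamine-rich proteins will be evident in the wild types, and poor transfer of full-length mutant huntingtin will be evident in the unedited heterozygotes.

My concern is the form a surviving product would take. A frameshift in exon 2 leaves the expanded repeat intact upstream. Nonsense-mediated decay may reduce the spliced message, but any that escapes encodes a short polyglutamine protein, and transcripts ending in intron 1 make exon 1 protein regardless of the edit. Either would be short, probably scarce and liable to aggregate, so I need to ask whether the antibody is proven for such a target in this assay. Success with full-length protein or overexpressing cells would not establish that. No reasoning about epitopes supplies the answer, which emerged only through experiment. On direct brain blots, 1C2 can overlook the short knock-in product even when unedited lanes are positive, and mEM48 is more likely to detect it. The comparison rests on narrow evidence and experience differs among laboratories, so it needs confirming with your own stock.

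Obtain mEM48 and titrate from 1:50, using a repeat-matched exon 1 transgenic lysate to confirm detection and band position. Expect your samples to be much fainter. Run the cohort as designed, blotting the entire gel, stacking region included, onto nitrocellulose. A band around 50 kDa or material at the wells indicates mutant product in that region, provided wild types lack it. Assign the line on those results, since an empty 1C2 lane would settle nothing.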